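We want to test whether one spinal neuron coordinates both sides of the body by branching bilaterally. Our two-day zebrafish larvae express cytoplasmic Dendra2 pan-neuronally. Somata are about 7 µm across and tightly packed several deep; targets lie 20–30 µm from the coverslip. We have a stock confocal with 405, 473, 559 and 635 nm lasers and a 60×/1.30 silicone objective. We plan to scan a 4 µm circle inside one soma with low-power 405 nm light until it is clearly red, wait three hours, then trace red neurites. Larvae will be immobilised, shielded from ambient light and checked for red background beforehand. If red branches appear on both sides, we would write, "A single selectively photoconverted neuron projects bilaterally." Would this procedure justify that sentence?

Your sentence needs the red branches on both sides to belong to one cell, so I would start with what else could turn red. Shielding and the background check deal with ambient conversion and pre-existing signal. Immobilisation limits drift, and Dendra2 is too large to pass through gap junctions. Three hours might leave distant branches dim, but that would hide a bilateral projection rather than create one.

That leaves the conversion itself. A 4 µm circle fits inside a 7 µm soma in the focal plane, but the light also passes through tissue above and below it. The confocal pinhole restricts only what you detect. Conversion at 405 nm is a one-photon process, so it happens wherever that light meets Dendra2, and in your larvae the neighbouring neurons all contain it.

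Would the beam be too dilute there to matter? With your objective, the cone is roughly 15–30 µm wide one cell diameter from focus, depending on pupil filling. A neighbour's centre therefore gets a much smaller dose than the target. But the adjoining cells begin only about 3.5 µm from the target's centre, where the dose is considerably higher, and nearly the same total light crosses every plane. Lowering the power and scanning longer does not improve that ratio, while continuing until the target is clearly red can worsen it as the target saturates. I would expect partial conversion of neighbouring somata and passing axons.

That matters for precisely the result you hope to see. An ipsilateral target and a partly converted commissural neighbour could together give red branches on both sides. One conspicuously bright soma would not exclude this, because neurite brightness also depends on calibre and distance, and tightly bundled fibres can look like one branching axon. Your background check comes before this unwanted label is made, so it cannot catch it.

As it stands, then, the procedure would not justify the sentence. It would show that neurons in or passing through the illuminated region reach both sides. I would switch to sparse mosaic Dendra2 expression and convert cells with no expressing neighbours in the light cone. Confirm with a z-stack immediately afterwards that only one soma is red, and claim bilateral projection only where both branches trace continuously back to it.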